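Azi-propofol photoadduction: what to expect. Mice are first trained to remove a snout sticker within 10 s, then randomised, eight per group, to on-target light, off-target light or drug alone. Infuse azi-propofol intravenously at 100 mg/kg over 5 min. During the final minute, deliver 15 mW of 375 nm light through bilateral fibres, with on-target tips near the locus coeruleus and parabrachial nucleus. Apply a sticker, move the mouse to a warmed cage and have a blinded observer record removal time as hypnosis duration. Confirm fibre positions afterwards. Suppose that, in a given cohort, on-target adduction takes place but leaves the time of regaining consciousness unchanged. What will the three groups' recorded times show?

Removal time comprises the time to regain consciousness plus the time to notice the sticker and wipe it off. The first is unchanged by assumption, so the groups can separate only if treatment affects sensation or movement in an awake mouse.

The main concern is loss of muscle tone, because the tips lie near pontine circuits controlling the atonia of REM sleep. The direction of the drug's action matters here. Adducted azi-propofol is expected to enhance GABA-A inhibition locally, whereas atonia is produced by activating or disinhibiting neurons in the sublaterodorsal region. Inhibiting them would tend to oppose it. Reduced locus coeruleus output could remove some facilitation of motor neurons, but silencing that nucleus alone does not ordinarily immobilise an animal. To mimic prolonged hypnosis, weakness would have to prevent a simple, practised paw wipe for minutes, and a modest reduction in tone is unlikely to do that.

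A second possibility is that adduction or light injury affects neighbouring trigeminal or cerebellar pathways, dulling snout sensation or coordination. Light at 375 nm is strongly attenuated in brain, concentrating its effects within roughly half a millimetre to a millimetre of the tips. Passing axons are relatively insensitive to GABA-A modulation, and the main descending motor pathways lie much deeper. Slight clumsiness might add seconds to a task normally completed within 10 s, which is small beside an anaesthetic recovery lasting minutes. The off-target group would also reveal any general effect of illumination.

The three groups should therefore show similar, overlapping removal times, governed by recovery from the same systemic dose. Each time will somewhat overestimate the duration of unconsciousness, because coordinated grooming returns after waking, but that lag should be shared. On-target adduction is unlikely to produce a substantial false prolongation in this cohort.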